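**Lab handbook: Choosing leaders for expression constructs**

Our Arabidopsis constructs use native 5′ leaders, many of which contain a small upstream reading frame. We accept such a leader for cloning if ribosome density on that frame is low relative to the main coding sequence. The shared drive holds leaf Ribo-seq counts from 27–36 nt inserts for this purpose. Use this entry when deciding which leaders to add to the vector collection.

1. **Treat low archived ratios as provisional.** Those libraries omit vacant-A-site footprints of roughly 21–25 nt, which occur despite cycloheximide. Because these can be enriched around starts, stops and leaders, an occupied uORF could wrongly pass our screen.
2. **Prepare leaf libraries spanning 20–38 nt.** This step matters most, because reanalysis cannot recover RNA left in the gel.
3. **Validate the short reads.** Look for triplet periodicity and for 5′ ends matching those of long reads at stop codons, since degraded RNA also runs at this size.
4. **Normalize each class separately and inspect starts, early codons and stops.** The enrichment is known mostly from a single lab and is inconsistent across others, so it needs confirming here.
5. **Screen on combined per-codon density.** Record the long-only ratio too, because the difference measures our bias, which may be small.
6. **If new libraries must wait, label each ratio with its size window.** Add that true relative occupancy is probably higher. Do not apply a fixed multiplier, as none is established.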